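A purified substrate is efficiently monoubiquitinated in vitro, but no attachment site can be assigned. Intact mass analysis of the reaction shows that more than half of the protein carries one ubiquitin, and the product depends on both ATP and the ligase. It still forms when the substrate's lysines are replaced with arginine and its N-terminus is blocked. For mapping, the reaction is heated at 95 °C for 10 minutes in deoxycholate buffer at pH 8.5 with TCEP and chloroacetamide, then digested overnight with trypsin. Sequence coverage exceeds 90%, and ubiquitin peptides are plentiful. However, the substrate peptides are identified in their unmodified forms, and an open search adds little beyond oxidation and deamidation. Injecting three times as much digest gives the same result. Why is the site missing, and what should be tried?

My best bet is an oxyester to serine or threonine, which your preparation hydrolyses. Heating at 95 °C and pH 8.5, followed by overnight alkaline digestion, can release ubiquitin and restore the original residue, leaving nothing for an open search to find. More digest cannot recover a lost modification.

A cysteine thioester comes next. It is also labile, and the freed cysteine would be alkylated and look ordinary. A stable site in the uncovered sequence is third.

1. Identify the linkage first. Stop the reaction, denature in SDS at room temperature, and compare untreated material with aliquots given 100 mM DTT at neutral pH or 0.1 M NaOH for 30 minutes at 37 °C. Neutralise and run a non-reducing Bis-Tris gel. Loss with DTT indicates a thioester, while loss only with alkali indicates an oxyester. Include an aliquot heated in your mapping buffer to test that step directly.

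2. Digest gently. Denature in fresh urea at room temperature, dilute below 1 M, and use trypsin at about 1:20 for two to four hours at pH 6.5 to 7. Also try Arg-C Ultra plus Lys-C for three hours at pH 5 and 37 °C, which limits ester hydrolysis, though better GlyGly recovery is unproven. Omit deoxycholate, which gels or precipitates as the pH falls. Keep TCEP but avoid thiol reductants, then acidify, desalt and run promptly. Pepsin at acidic pH is a good fallback, but leaves different remnants to search for.

3. Check recovery with a ubiquitin-charged E2 and its charged active-site serine mutant, comparing your original and gentler preparations. Both linkages can remain identifiable after boiling and trypsin digestion when abundant, so failed standards implicate the workflow. Working standards don't exclude loss from your substrate.

4. Search for GlyGly (+114.043 Da) on serine, threonine and cysteine, plus the missed-cleavage remnant (+383.228 Da). Make cysteine alkylation variable, and run a no-ATP control, since double carbamidomethylation has the same mass as GlyGly.

5. Ordinary collisional fragmentation can identify both linkages. Use EThcD or ETD if HCD strips the remnant and confuses localisation.

6. Confirm by mutating candidates to alanine and repeating the intact mass measurement. You may need to remove a cluster, as ubiquitin can move to a neighbour.

If the linkage survives both chemical treatments, try GluC or chymotrypsin to cover the gaps. With over half the protein modified, top-down ETD is also realistic and avoids digestion altogether.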